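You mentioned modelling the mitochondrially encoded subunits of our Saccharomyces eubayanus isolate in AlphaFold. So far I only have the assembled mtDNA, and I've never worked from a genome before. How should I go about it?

Start by turning your assembly into protein sequences, which are what AlphaFold needs. You can do it all in a browser.

1. Upload your FASTA to MFannot, which finds the genes. Choose genetic code 4 (mold mitochondrial). The standard code gives false stops, and code 3 (yeast mitochondrial) lets MFannot start genes at upstream ATA codons, adding false residues.
2. Use its coordinates to collect the coding DNA for Cox1, Cox2, Cox3, Cob, Atp6, Atp8 and Atp9, plus the ribosomal protein Var1 (sometimes labelled Rps3) if you want it. Ignore the additional ORFs. Join each gene's exons, check that it begins with ATG, and translate in EMBOSS Transeq with code 3, which your yeast actually uses. Discard MFannot's own proteins, since code 4 misreads CTN and ATA codons here.
3. Compare each with published S. eubayanus and S. cerevisiae proteins using BLASTP. Expect close, full-length matches with no overhang at the start, and Var1 more variable. A missing or extra block in Cox1 or Cob usually means a misplaced intron boundary, which you can correct against the published annotation.
4. Submit the checked sequences to AlphaFold Server, starting with Cox3 as a simple trial. For interfaces, model subunits with their partners, taking nuclear-encoded ones from the S. eubayanus reference. Atp9, for example, forms a ring of ten copies.
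5. Check the confidence scores. A pLDDT above 70 generally indicates a reliable backbone, and an ipTM above 0.8 a confident complex. Then overlay the models on experimental S. cerevisiae structures using Matchmaker in the free desktop program ChimeraX.

Keep a list of the amino acid differences from step 3. The folds will probably be nearly identical, so where those differences sit will be the informative part.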